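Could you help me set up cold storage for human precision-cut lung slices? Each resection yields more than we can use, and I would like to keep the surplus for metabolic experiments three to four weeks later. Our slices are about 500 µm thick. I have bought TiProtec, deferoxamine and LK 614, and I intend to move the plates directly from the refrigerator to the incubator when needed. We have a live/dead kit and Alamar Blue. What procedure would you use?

Make up the TiProtec without deferoxamine or LK 614. These iron chelators protect many cell types from cold, but in lung slices rewarmed in their storage solution, they can leave only about half as much activity at three weeks and a fifth as much at four. The mechanism is unproven. Live/dead staining can look the same either way, and so can metabolism at two weeks, so neither is a safe basis for choosing.

The evidence is narrow and may not extend to diseased lungs or thinner slices. Check it before committing your surplus:

1. Let freshly cut slices recover overnight in culture medium. Measure each donor's baseline using the assay in step 5.
2. Randomize 4 mm punches from the same slice between chelator-free TiProtec and TiProtec with freshly added 100 µM deferoxamine and 20 µM LK 614.
3. Hold them at 4 °C in 500 µL containing 1% penicillin/streptomycin, without changing the solution. Use separate sets for 21 and 28 days, since the pilot must last as long as your real storage.
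4. Warm the punches in that same solution for three hours at 37 °C.
5. Incubate triplicates with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12, including blanks without tissue.
6. Work out percent retention as 100 × (stored signal − blank) / (baseline signal − blank). Compare formulations within each donor and let that result decide.

If you have another reason to want the chelators, add a group that is stored with them and rewarmed without them. Whether that rescues activity is untested.

Even without chelators, expect to lose about half the starting activity by four weeks. Schedule experiments within 14 days whenever you can, especially any involving fibrotic stimulation, since that response has not been established after longer storage.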